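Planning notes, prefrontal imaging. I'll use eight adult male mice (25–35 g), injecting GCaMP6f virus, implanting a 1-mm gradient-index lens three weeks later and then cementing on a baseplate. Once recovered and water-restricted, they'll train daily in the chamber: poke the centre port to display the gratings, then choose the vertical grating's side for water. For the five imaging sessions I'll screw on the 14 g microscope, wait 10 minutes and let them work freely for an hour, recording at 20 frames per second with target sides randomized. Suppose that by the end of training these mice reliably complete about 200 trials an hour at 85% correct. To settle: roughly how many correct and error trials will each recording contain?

Expect far fewer than the 170 correct and 30 error trials that training performance predicts, and possibly almost none. The 14 g microscope is too heavy for this plan.

Could the mice simply get used to it? That would be reasonable for a typical mouse miniscope of roughly 2–3 g, around a tenth of body weight. But 14 g is 40–56% of these animals' weight, and more after water restriction, all carried on the head. They would struggle to hold their heads up, move between ports and drink. Ten minutes of settling cannot fix that, and the load risks injury and pulling off the baseplate. The 200 trials an hour were achieved without it, so neither that rate nor the 85% accuracy carries over. Any trials I did record would come from strained, tiring animals, which would also affect prefrontal activity.

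First I'll check the specification and weigh the part that actually sits on the head, in case 14 g is a typo or includes hardware supported elsewhere. If it is right, I won't mount it. I'll use a microscope of about 3 g or less with a supported cable, and include a dummy of matching weight in the last week or so of training. If performance holds with the dummy and tether, I can then budget for about 170 correct and 30 error trials per recording, or 850 and 150 per mouse across five sessions.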